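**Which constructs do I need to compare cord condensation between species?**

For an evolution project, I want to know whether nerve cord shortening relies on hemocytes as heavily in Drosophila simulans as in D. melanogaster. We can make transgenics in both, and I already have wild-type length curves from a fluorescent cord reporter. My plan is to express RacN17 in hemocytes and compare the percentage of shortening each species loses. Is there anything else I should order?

**Best answer**

Order UAS-hid, and base the comparison on killing the cells. In melanogaster, RacN17 strands hemocytes in the head, where their collagen IV piles up. The gut herniates, the cord distorts, and condensation fails more severely than when hemocytes are missing altogether. You would overstate dependence, and an apparent species difference could just reflect sensitivity to that damage.

For each species, proceed as follows.

1. Cross UAS-hid to an early hemocyte-specific GAL4 driver. Use a cord reporter that works without GAL4 and a marked homolog to recognize control siblings.
2. Stain a parallel batch for hemocytes at stages 13–14 and at a later stage. Count cells everywhere, especially in the head. Ideally, also confirm reduced collagen IV on the cord with no anterior buildup. If cells survive, increase expression or call the depletion partial, which probably understates dependence.
3. Score gut herniation and kinked or severed cords from the first frame onward. Report how often they occur, and treat those embryos separately.
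4. Record tail position and cord length every few minutes. In melanogaster, expect about three fast hours starting at stage 15, then nine slower ones. Take the simulans timing from your wild-type curves, and compare each phase with age-matched siblings.
5. Compute S = (initial length − final length)/initial length, then compare 1 − S(depleted)/S(control) between species.

The evidence for the bias comes from few embryos, and I would not assume its size carries over to simulans. A RacN17 group run in parallel would let you check. Killing with hid also needs validation, so benchmark it in melanogaster against a serpent allele that prevents hemocyte formation. Finally, your result will cover everything hemocytes do, including clearing corpses, so don't attribute it all to collagen.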